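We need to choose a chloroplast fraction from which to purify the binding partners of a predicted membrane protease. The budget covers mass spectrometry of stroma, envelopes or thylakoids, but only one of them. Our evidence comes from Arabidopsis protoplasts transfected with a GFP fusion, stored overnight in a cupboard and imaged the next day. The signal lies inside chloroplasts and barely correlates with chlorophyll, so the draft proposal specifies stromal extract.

The choice of fraction will wait until localization has been repeated with illumination. Darkness allows import but can interrupt onward transport to thylakoids. The present images could therefore send us searching for partners in a compartment that the protease only passes through.

We will prepare cells from plants whose 12-hour day is reversed to cover the incubation, and introduce the fusion with an inner envelope marker. Matched plates in W5 will be kept for 12 hours at 22 °C, either under growth lights or in darkness. A soluble stromal marker will be treated identically. GFP will be correlated with chlorophyll and the envelope marker in about 16 cells from each plate.

We will select thylakoids if illumination raises the chlorophyll correlation toward 0.7 while the stromal control remains separate. Strong agreement with the envelope marker will select envelopes. Stroma will remain the choice only if the fusion looks stromal on both plates.

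Light dependence is known for just one overexpressed thylakoid protein, so a shift is not assured. An immunoblot of the fractions will check our choice before purification.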